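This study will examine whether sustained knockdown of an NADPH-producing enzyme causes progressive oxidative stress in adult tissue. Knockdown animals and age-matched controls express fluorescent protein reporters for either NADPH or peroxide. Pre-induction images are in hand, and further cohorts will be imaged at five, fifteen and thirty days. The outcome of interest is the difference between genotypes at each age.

An age will enter the imaging analysis only if the reporters remain visible and responsive in every genotype. Long-term redox disruption may abolish fluorescence beyond normal age-related fading, so a direct comparison could assign the lowest peroxide to the most stressed animals. This effect is sparsely documented and its timing is unknown, so eligibility will be determined experimentally.

For each genotype and age, we will establish background from sensorless tissue and apply oxidizing and then reducing challenges to permeabilized samples. Joint dimming of reporters expected to move oppositely will be flagged as possible failure. Dark samples will be tabulated by genotype as unmeasurable. They will not be entered as zeros, converted to ratios or scored as stressed. Eligible samples will also be checked for saturation and pH differences.

Animals will be reserved from the outset for a thirty-day endpoint of 4-hydroxynonenal staining, divided by a structural counterstain in a predefined region. We will interpret this as lipid damage only. If the reporters fail, late conclusions will rest on this endpoint.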